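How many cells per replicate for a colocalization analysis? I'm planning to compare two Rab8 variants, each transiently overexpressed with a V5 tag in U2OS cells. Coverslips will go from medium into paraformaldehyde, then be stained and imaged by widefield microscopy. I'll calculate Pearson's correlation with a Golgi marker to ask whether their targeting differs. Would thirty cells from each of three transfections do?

Before choosing a number, consider what each pixel contains. Your protein exchanges between a compartment and the fluid around it, and you're preserving both portions. With high expression, the portion in the fluid can dominate the image. That is a bias shared by every cell, so a bigger sample won't average it away.

For you, trapped cytosolic Rab8 could weaken both correlations and make differently targeted variants look alike. A power calculation from those images would mostly describe haze.

In HeLa cells, excess soluble Rab12 can hide its Golgi pool altogether after direct fixation, and switching the tag to the other end doesn't help. The remedy is to empty the cytosol first. Reports from other labs are mixed, and Rab8 may behave differently, so spend one transfection finding out.

Fix half the coverslips directly. Wash the rest twice in cold acetate buffer, treat with digitonin (40 µg/mL, 5 minutes, on ice), wash, soak for 5 minutes in 5× buffer, wash and then fix. Soluble GFP should vanish from control cytoplasm, untransfected cells should be blank, and the Golgi should look normal. If direct fixation already resolves the membranes, keep it. If they appear only after extraction, extract every replicate, and estimate your sample size from extracted cells.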